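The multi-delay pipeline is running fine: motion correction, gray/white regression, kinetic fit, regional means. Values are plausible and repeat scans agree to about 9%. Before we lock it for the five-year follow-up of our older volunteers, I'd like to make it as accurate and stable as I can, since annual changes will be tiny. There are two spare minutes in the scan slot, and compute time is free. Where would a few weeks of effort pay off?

I'd spend it on things that drift with age and mimic or mask flow change, chiefly blood T1, labeling efficiency and atrophy. Further tuning of the kinetic fit will probably gain little.

1. Measure blood T1 each visit. Falling hematocrit lengthens it and inflates apparent CBF. Use hematocrit from a blood sample, or about a minute of sagittal sinus inversion recovery if you have the sequence.

2. Spend a minute on phase contrast of the carotid and vertebral arteries. This gives an independent check on global flow and labeling efficiency. Keep it as a check, since rescaling by it adds noise, and reproduce the labeling plane each visit.

3. Make the analysis robust to atrophy. Use FreeSurfer's longitudinal stream, account for CSF in M0, and add CSF fraction to the regression at every delay, after subtracting the fitted arterial signal. Labeled water lingers in CSF and a gray/white model credits it to cortex, so widening sulci could hide some decline. Treat the CSF coefficient as a nuisance term, since it also absorbs arterial signal. The benefit in aging is unproven, so simulate cortical thinning at constant flow, with some signal in CSF, to see whether either model shows false change.

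4. Check that your delays cover late arrival. If watershed arrival times approach 2 s, give the spare time to delays of 2.5 to 3 s instead.

5. Standardize caffeine, time of day and wakefulness, log medications, and rescan a subgroup around scanner upgrades.

Judge changes on your repeat scans, checking that known age effects survive. With 9% repeatability, expect to detect group slopes rather than individual ones, so use a mixed model. Then freeze a container and reprocess all visits together at the end.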